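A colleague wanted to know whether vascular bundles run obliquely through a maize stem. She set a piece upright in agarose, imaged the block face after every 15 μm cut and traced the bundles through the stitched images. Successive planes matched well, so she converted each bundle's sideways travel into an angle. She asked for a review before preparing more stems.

These angles do not yet establish a tilt. Closely matching planes can still drift a few hundred microns overall, chiefly along one axis, making upright bundles lean. Tissue registration cannot tell the two apart.

Surround the next stem with 90 μm fluorescent agarose spheres, a few hundred per plane. Each spans several cuts with an unchanging true centre. For every bead shared by planes i and j, set its measured centre difference equal to d_i − d_j. Solve jointly for the offsets d by uncertainty-weighted least squares, anchoring one plane, and subtract them before calculating angles.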